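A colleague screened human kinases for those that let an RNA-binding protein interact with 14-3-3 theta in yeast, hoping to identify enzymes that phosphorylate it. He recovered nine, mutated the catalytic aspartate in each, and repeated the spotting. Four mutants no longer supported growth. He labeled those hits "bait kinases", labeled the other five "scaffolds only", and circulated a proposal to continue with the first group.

The choice of 14-3-3 theta as prey changes how these plates should be read. This family binds many kinases, so a hit that also contacts the bait could connect the two fusion proteins. A sensitive reporter may need nothing more. The same kinase could be phosphorylating the bait as well, and mutating it would make no visible difference. The five "scaffolds only" should be relabeled as not needing activity in yeast, with phosphorylation undetermined. The other four also need confirmation, since the plates do not show what they phosphorylate.

I would revise the proposal as follows.

1. Repeat all nine with dead-kinase and empty-prey controls. Exclude a hit only if it fails to reproduce or grows without prey.
2. Co-immunoprecipitate both forms of each kinase with 14-3-3 theta. Association makes a bridge plausible but cannot rule out catalysis.
3. Put every remaining hit into mammalian cells, which is the most important change. Co-express the bait with active enzyme, dead enzyme or vector, and check that expression is comparable. Immunoprecipitate the bait and divide phosphoprotein staining by total bait signal. No site needs to be known.
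4. Apply matching lysates to beads carrying recombinant 14-3-3 theta, and divide bound bait by input.
5. Keep kinases whose active form beats both controls on both measures by more than replicate variation, whichever label they first received. Write "not detected" for the rest, because one added phosphate may be lost against a heavily modified bait.
6. Compare increasing doses of active and dead kinase in a functional readout, such as a target mRNA reporter. Begin with candidates that needed catalysis in yeast and showed no prey binding.

Evidence for this masking is limited, and its frequency is unknown. Comparing his own yeast and cell results will show whether the plates misled him. Later claims about the site, direct action and normal physiology will need a non-phosphorylatable bait, purified components and perturbation of the endogenous kinase, respectively.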